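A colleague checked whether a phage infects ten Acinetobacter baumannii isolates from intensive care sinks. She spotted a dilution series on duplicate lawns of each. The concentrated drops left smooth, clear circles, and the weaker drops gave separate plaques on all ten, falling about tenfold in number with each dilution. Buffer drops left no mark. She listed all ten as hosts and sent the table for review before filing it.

Her reading is correct. Spot tests on A. baumannii need a follow-up when a lawn is unaffected, or when it clears without individual plaques at any dilution. Those outcomes leave replication undecided, and one would then passage a small dose in broth and titre it on a strain that shows plaques.

None of her isolates falls into either group. Each gave separate plaques once the phage was sufficiently dilute. A plaque grows from one infectious particle through successive rounds of infection, so it is already evidence of replication. The counts followed the dilutions and the buffer spots were blank, which supports attributing the plaques to the added phage. The smooth circles at high doses are what one expects when plaques are too crowded to distinguish.

Three days of passaging would not change any call, and the table can be filed as it stands. She can add titres from the existing counts, dividing plaques by the volume in millilitres and by the dilution plated. Her conclusion that the phage infects all ten is approved.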